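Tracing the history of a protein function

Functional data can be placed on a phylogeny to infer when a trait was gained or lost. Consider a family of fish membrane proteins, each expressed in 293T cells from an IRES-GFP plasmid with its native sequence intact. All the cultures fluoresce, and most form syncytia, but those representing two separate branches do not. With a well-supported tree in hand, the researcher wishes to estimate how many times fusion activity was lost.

The reconstruction depends above all on whether the zeros at the tips are real. Weak fusogens can fail to produce syncytia when followed by IRES-GFP, even in visibly green cells. A tree built on such scores may turn reduced activity into apparent evolutionary loss. Support for this vector effect is limited and qualitative, so test it in the family at hand.

First, express each apparently inactive homolog from a plasmid whose transcript encodes that protein alone, without a tag. Use one backbone throughout, with empty vector and a known fusogen as controls, and put GFP in parallel wells. Examine nuclei and F-actin at 18 and 48 hours. Tagging the original plasmids is no substitute, because the cassette remains and the tag may interfere too.

Next, recode as active any homolog that reproducibly fuses, noting that detection depends on the construct. Existing clear positives keep their scores. Finally, infer losses from the revised table. Treat the remaining zeros as provisional until expression and surface delivery have been examined, since they show only that fusion was undetectable under these conditions.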